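A curve that runs neatly through the data seems to vindicate its model. Yet when a strongly beneficial variant sweeps through a continuous microbial culture, a model with tidy, separate generations can fit beautifully while overestimating severalfold how often the variant arises. Its timing is wrong, and the fitted rate makes up the difference.

Agreement with the data is poor reassurance whenever an adjustable number can cover for a mistaken assumption. That can happen with no computer in sight.

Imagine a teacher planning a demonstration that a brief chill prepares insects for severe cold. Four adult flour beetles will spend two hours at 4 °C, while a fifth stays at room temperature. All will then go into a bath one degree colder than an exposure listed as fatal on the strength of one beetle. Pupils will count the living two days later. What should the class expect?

This demonstration also contains a model, namely that unprepared beetles always die, and its adjustable number is the benefit of chilling. Just as the variant's rate covers for bad timing, that benefit will expand to cover any natural hardiness. The class could easily see two chilled beetles walking and the fifth dead, a perfect fit to the story, even if chilling did nothing. With survival a coin toss for every beetle, an outcome at least that persuasive turns up about a third of the time.

The teacher cannot know the real odds from one published death. A slightly harsher rerun of a "fatal" condition can leave half the untreated animals alive, so a couple of survivors beside one dead control demonstrates no protection. She should expect some unchilled beetles to live, and choose her numbers accordingly. About 26 per group, assigned by lot and exposed together, will usually distinguish 90% survival from 50%. Six per group is the bare minimum, and pupils should judge chilling only by the difference between their own two groups.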